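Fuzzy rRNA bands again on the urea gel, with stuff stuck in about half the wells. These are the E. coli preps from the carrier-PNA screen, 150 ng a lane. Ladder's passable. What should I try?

Try a proteinase K and SDS cleanup on a few of the worst preps. My best bet is that cationic carrier-PNA or cell protein is coming through and holding RNA in the wells. Check whether the stuck lanes follow particular carriers or higher doses, because clean untreated lanes would point to the conjugate.

Digest with 0.2 mg/mL proteinase K in TE with 0.5% SDS for 20 minutes at 50°C, then phenol-chloroform extract and ethanol precipitate with glycogen. Run each beside its original. If that clears it, add the digestion at lysis, before any clearing spin can remove bound RNA. Carriers made of D-amino acids resist digestion, so for those try about 0.1 mg/mL heparin in the gel aliquot only, as it inhibits RT-PCR.

If you lyse in hot formamide, that can shift 23S and 16S after Tat-PNA treatment despite column cleanup, though it may not explain the wells. Split a treated culture and compare mild lysis (0.5 mg/mL lysozyme in TE, five minutes at room temperature, then guanidinium buffer), using the same columns for both. Switch if the bands recover. Check each intact conjugate, since free peptide or another carrier can look fine.

If untreated samples look bad too, I'd check these in order:

- The RNA may not be fully denatured. Add at least an equal volume of 95% formamide with EDTA, heat at 70°C for five minutes and chill. Pre-run for 20 to 30 minutes and flush the urea from the wells just before loading.
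- Genomic DNA or debris may be clogging the wells, particularly with crude preps. Spin hard, take only the upper supernatant and treat an aliquot with DNase.
- Salt can blur and distort bands. Reprecipitate and wash twice with 75% ethanol.
- Degradation gives a downward smear, usually with 23S fading first, though it won't explain the wells. If you see that, make fresh preps with faster, colder harvesting.

Your 150 ng load is fine with a sensitive stain such as SYBR Gold, and the passable ladder suggests the gel is mostly working. However, 16S and 23S are about 1,500 and 2,900 nucleotides and barely enter a 6 to 10% gel, so judge sharpness on those gels by 5S and tRNA. For the large rRNAs, run about 500 ng on 1.2% agarose. If the wells are clear there and the bands are sharp and level with the untreated ones, carry on with the screen.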